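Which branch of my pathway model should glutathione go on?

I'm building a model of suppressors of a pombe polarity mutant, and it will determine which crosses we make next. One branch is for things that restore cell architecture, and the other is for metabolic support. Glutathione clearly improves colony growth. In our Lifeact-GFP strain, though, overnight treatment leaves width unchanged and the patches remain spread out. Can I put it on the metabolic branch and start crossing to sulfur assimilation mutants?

**Best answer**

Hold off until you have looked at cells without Lifeact. The probe affects actin behaviour and can make a mutant's shape more normal, so your control may already be partly rescued. It can do that while leaving patches spread out.

Start by checking that glutathione helps growth in your overnight cultures, since several days on agar is a different test. Stain untagged cells with calcofluor. Keep separate scores for width at the septum and for septal curvature, number and intensity, as they need not move together.

Then run the essential experiment: mutant and wild type, ± Lifeact, ± glutathione. See whether the tag alone improves the mutant. Colony sizes won't tell you that.

For each biological replicate, work out:

masking = (untreated − treated width, no tag) − (untreated − treated width, tag)

With n replicates and standard deviation s, the 95% interval is the mean ± t × s/√n, using n − 1 degrees of freedom. If the tag moves either the starting width or the response, build your model from untagged cells and stain actin with phalloidin.

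Next, knock out a dipeptidase involved in glutathione breakdown and follow growth through a twofold dilution series. If the cells are feeding on the products, expect to need more, possibly severalfold. If rescue strengthens, intact glutathione is the likelier agent. An identical curve is uninformative, because remaining breakdown may be enough.

Image that knockout at a working dose, since width may respond only when degradation is impaired. Include the unsupplemented double mutant, which may look better by itself.

Finally, try glutamate, cysteine and glycine instead, and separately remove the glutathione importer. Poor rescue by the amino acids, plus none without import, supports intact action inside the cell.

The imaging evidence is narrow: one mutant, qualitative reporter suppression and no demonstrated patch restoration. Masking wouldn't prove a shared mechanism, either. If clearly abnormal untagged cells grow better without changing shape, you can stop blaming Lifeact.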